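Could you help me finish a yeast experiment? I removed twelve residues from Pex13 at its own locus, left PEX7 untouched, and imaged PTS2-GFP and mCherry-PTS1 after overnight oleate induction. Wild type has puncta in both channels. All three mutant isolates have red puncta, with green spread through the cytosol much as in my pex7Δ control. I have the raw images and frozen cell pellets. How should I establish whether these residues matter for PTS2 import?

Images like yours reflect the balance between cargo being made in the cytosol and cargo being carried into peroxisomes. Pex7 carries PTS2 proteins and is reused, and cells normally have more than they need. When a mutant looks normal, that reserve may be covering a fault, and it is worth lowering Pex7 and looking again. Your mutant already leaves PTS2-GFP in the cytosol with PEX7 untouched. The defect is in plain view, so depletion is unnecessary and an ordinary comparison will answer your question.

1. Confirm that wild type, mutant and pex7Δ were induced alike and imaged with the same settings, without saturated pixels. Collect independent cultures if you have only one run.

2. Outline peroxisomes in the red channel. Using green would select only the few that imported some PTS2 cargo.

3. Subtract background, then divide mean peroxisomal fluorescence by mean cytosolic fluorescence for each reporter in each cell.

4. Summarize by culture and report the difference between mutant and wild type with its uncertainty. Use pex7Δ to show what absent PTS2 import looks like. Check the PTS1 ratio too, since a fall in both would suggest a broader problem.

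5. Immunoblot your frozen samples for Pex13 and GFP. This checks that the deletion has not simply reduced the amount of Pex13 and that the diffuse signal comes from intact reporter.

6. Restore wild-type PEX13 in the mutant and check that the green puncta return, which ties the phenotype to your edit.

If these checks hold, report that the twelve residues are required for efficient PTS2 import at native Pex7 expression. The images do not tell you whether entry or recycling is at fault, but you do not need to settle that to make this claim.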